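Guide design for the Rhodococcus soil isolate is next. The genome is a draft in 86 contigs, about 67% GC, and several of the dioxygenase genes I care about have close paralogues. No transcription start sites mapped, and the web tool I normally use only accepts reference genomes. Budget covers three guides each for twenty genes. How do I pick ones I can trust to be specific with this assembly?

Design the guides locally against all 86 contigs, using GuideMaker or a short script to list candidates and Cas-OFFinder to check specificity. Both tools accept your own genome.

1. Annotate with Bakta or Prokka and map the reads back. Doubled coverage or a gene at a contig end can signal collapsed or missing paralogues. If that affects your targets, add Nanopore sequencing before ordering.
2. List spacers with the correct PAM for your dCas9, binding the non-template strand in roughly the first third of the coding sequence. This needs no transcription start sites.
3. Align each paralogue family and favour sites where the other copies lack the PAM or have at least two mismatches in the 12 bases nearest it.
4. Search the assembly allowing four mismatches and weaker PAMs, such as NAG for S. pyogenes dCas9. Separately, flag perfect seed matches of about nine bases or more beside a PAM, especially in promoters and essential genes.
5. Choose three non-overlapping guides per gene, avoiding strong hairpins and GC content above about 80%.

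Where paralogues are too similar, try their divergent upstream regions, or accept a guide against the whole family. Trust a phenotype when at least two guides agree, and confirm key hits by paralogue-specific RT-qPCR. Check operon structure too, because all three guides will also silence downstream genes, so assigning the effect may require complementation.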